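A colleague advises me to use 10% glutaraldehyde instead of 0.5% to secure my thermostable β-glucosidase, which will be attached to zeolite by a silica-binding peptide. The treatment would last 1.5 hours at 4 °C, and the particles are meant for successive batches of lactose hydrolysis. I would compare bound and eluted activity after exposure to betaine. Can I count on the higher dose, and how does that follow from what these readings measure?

Yes, 10% stops detectable elution. Bound activity is the sum of two pools, enzyme secured by crosslinks and enzyme still dependent on its peptide. Phosphate washes retain both, so they cannot distinguish them. Betaine releases the peptide, so eluted activity measures the second pool, which is about half after 0.5%.

Therefore crosslink at 10%, then challenge an aliquot with three five-minute, room-temperature rounds of 100 µL of 1 M betaine, pH 6. Assay eluates and particles alongside an uncrosslinked control. Proceed to lactose when the control elutes and your aliquot stays bound.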